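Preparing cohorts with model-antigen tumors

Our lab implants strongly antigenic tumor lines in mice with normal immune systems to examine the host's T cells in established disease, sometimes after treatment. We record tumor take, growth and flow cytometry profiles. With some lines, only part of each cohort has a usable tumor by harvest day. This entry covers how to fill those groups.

1. Pilot each line with depleting anti-CD8 versus isotype, comparing take, growth and infiltration, because this schedule derives from one model. Avoid it for studies of priming, spontaneous rejection or early time points.
2. Implant 2.5–5 million cells subcutaneously and inject 200 µg of anti-CD8 intraperitoneally the same day. This can give tumors in all animals, whereas extra cells alone remain vulnerable to early CD8 rejection.
3. Never redose, because CD8 cells must return.
4. Test blood within days, then weekly, to document loss and recovery. Use an unblocked staining clone so that masking does not mimic depletion.
5. Harvest or treat after recovery, at roughly three weeks and within humane endpoints. By then, CD8 cells should infiltrate heavily and express exhaustion markers. Assess function separately by peptide-stimulated interferon gamma.
6. For immunotherapy, treat undepleted controls identically and stain both groups' tumor-specific CD8 cells for CD103. Restored counts do not guarantee normal responses, as transient blockade at implantation can prevent cures by radiation plus anti-CTLA4. Beginning that regimen three weeks after depletion remains an untested risk.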